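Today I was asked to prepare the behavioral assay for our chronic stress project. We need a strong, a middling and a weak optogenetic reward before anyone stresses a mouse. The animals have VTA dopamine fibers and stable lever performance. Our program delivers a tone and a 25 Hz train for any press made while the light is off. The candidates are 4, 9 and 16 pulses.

What I need is a press rate that is free to vary with the reward. With stimulation always on offer, all three candidates may run up against the animal's top speed, and I would wrongly call them equivalent. A dead period of 1 s, starting when the train ends, should expose which ones keep a mouse working. The tone has to go, since it could support pressing itself.

The evidence for that value is thin, and other setups behave differently. Mice can largely quit at 3 s, while rats can persist at 20 s. I will therefore give each candidate its own session, with 10 minutes each at 0, 1, 3, 10 and finally 0 s to check for fatigue. If everything stays high at 1 s, I will nudge the wait up. If everything collapses, I will cut it.

My test is the within-mouse interaction of length and wait, using square-rooted counts from each block's second half. I will log presses during light and during waits separately, so that 16 pulses cannot win merely through presses made during stimulation.

Ratios of 5–10 also deserve a pilot, although their support comes from frequency comparisons in rats.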